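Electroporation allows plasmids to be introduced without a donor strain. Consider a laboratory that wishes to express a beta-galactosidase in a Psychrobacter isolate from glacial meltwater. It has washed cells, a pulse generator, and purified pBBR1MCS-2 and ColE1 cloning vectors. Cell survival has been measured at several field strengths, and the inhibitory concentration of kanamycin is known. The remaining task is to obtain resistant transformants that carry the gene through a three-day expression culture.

An electrical pulse only moves DNA into a cell. A colony forms when that DNA is also copied and inherited. In some Psychrobacter strains, pBBR1MCS-2 appears unable to replicate despite its wide range among other Proteobacteria, and ColE1 vectors are no dependable alternative. In such a host, no adjustment of voltage or recovery time will produce true transformants. The replicon should therefore be settled first.

1. Select a shuttle that combines a replicon from a native Psychrobacter plasmid with an E. coli origin and a suitable marker. Examples include pPS-BR, pPS-NR and the pPCV series. An origin of transfer is needed only for mating, but it provides a useful fallback.
2. If no shuttle is obtainable, amplify a native plasmid's replication gene together with its promoter and origin, and place this module at a nonessential site in the existing vector. Choose one that is not closely related to plasmids already in the isolate, since related replicons can displace each other.
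3. Pulse aliquots of one cell batch with empty shuttle, plain pBBR1MCS-2 and no DNA. Compare transformants per microgram and per surviving cell. Colonies with the shuttle alone point to replication as the obstacle.
4. If both vectors fail, confirm that the preparations transform a permissive host. Then examine selection, restriction barriers, delivery by mating and other replicons.
5. Restreak transformants, extract the plasmid and confirm by digestion that it is intact.
6. Culture them without antibiotic for three days, plate on nonselective agar, and score the fraction of colonies that remain resistant. Clone the enzyme gene once the backbone has proved adequately stable.

Findings with plain pBBR1 are inconsistent between laboratories. The evidence for failure is preliminary, and at least one strain supports complementation with the unmodified vector. Run the comparison in step 3 for each new isolate, and keep any vector already shown to replicate in it.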